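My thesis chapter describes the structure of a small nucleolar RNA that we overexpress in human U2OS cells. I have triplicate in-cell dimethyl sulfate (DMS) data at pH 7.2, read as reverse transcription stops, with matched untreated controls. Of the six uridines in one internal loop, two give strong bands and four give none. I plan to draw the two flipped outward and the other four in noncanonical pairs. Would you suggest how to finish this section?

Neither part of that drawing is supported yet. Ordinary uridines are usually silent at this pH whether paired or not, and your two reactive ones may be pseudouridines, which DMS appears to modify more easily. Findings on this are few and inconsistent between labs, so you need a direct test.

Retain both bands in the reported profile, restrain the model with A and C only, and see whether either site is a known modification.

Then map pseudouridine using about 30 micrograms of total RNA from your untreated cells. Use 0.17 M CMCT, a carbodiimide, in denaturing urea-bicine-EDTA near pH 9 for 10 minutes. Precipitate, and follow with four hours in 50 mM sodium carbonate, 2 mM EDTA, pH 10.4. Both incubations are at 37 °C. Primer extension stops that survive the alkali and require CMCT indicate pseudouridine.

Score all six positions, since a silent one could be modified but shielded. If the reactive pair tests positive, describe them as probable accessible pseudouridines. If they test negative, an unusual local environment becomes worth discussing.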